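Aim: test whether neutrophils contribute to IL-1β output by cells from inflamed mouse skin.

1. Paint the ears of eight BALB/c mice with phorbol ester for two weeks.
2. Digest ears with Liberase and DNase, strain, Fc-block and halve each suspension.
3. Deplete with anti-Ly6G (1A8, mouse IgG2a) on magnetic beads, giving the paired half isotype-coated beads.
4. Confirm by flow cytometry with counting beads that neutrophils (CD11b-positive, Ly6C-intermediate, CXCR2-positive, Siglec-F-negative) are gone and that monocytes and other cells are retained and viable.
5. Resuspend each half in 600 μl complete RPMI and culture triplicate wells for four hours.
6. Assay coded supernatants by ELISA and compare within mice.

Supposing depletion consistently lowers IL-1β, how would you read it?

A fall in IL-1β after depletion could reflect the loss of neutrophils, the accidental loss of other producers, or damage from handling. Monocytes and macrophages are the main alternative producers, and they could stick to beads or leave in aggregates. However, 1A8 recognizes Ly6G without the Ly6C reactivity of Gr-1 antibodies, and Fc blocking and isotype beads address nonspecific capture. Most decisively, absolute counts confirm that the other cells remain present and viable.

Depletion could also appear complete merely because bound antibody masks Ly6G. The flow panel avoids this by identifying neutrophils through other markers, with Siglec-F excluding eosinophils. Digestion or activation can lower CXCR2, but the paired isotype half shows whether the population is still recognizable.

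Resuspension could distort the comparison if both halves were adjusted to equal cell density, since that would enrich the remaining producers. Here each receives 600 μl, so equal aliquots represent equal shares of the original tissue. Activation by Liberase or handling is common to both halves, and neutrophils engaged by the beads leave with the magnet.

The ELISA signal itself needs some interpretation. It may include precursor released from dying cells, although a four-hour culture limits this, and the aim concerns output without specifying bioactivity. Neutrophils might release IL-1β themselves, process precursor from neighbouring cells, or stimulate monocytes to secrete it. Depletion cannot separate these routes, but each is a contribution, so none undermines the question asked.

The experiment should go ahead as planned. With the stated flow checks satisfied, a consistent decrease would support, with good confidence, the reading that neutrophils contribute directly or indirectly to IL-1β output by these inflamed skin cells in culture. The size of the decrease need not equal the amount that neutrophils themselves secrete.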